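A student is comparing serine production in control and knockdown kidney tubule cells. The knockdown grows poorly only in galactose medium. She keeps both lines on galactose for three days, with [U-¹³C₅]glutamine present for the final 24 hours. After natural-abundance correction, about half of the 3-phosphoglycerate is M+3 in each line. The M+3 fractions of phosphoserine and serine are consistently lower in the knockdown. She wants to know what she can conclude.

**1. When does glutamine tracing fail to answer this kind of question?**

It fails when little glutamine carbon reaches 3-phosphoglycerate, as can happen in galactose cultures even after days. Serine then carries too little label for a reliable comparison. The remedy in that case is to add [U-¹³C₆]glucose directly to the existing medium and extract 10–30 minutes later, which labels the precursor while an established defect can still be seen.

**2. Does she need that remedy?**

She does not. Half of her 3-phosphoglycerate is labeled, and the lines match. Kidney tubule cells can carry out gluconeogenesis from glutamine, and her tracer has plainly reached the start of the serine pathway. It also reports on the cells without exposing them to glucose.

**3. How should she analyze the data?**

She should proceed as usual, comparing M+3 divided by the sum of M+0 through M+3 for each product across replicates. Equal precursor labeling with lower product labeling means that new synthesis supplies less of the knockdown's serine. This points to a restriction downstream of 3-phosphoglycerate, although the fractions alone give no absolute rate.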